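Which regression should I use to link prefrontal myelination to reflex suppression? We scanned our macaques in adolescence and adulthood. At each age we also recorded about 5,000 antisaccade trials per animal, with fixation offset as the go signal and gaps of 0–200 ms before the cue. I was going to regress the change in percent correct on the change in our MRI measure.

Fix the outcome first, because percent correct blends reflexive capture, lapses and waiting, and myelination could track any of them. Keeping fast guesses, plot accuracy against saccade onset minus cue onset for each animal and age. Expect chance, a dip near 100 ms, then recovery. Fit that shape, find where the rise reaches 75%, and regress the change in that time on your MRI change. Analyze dip size separately, and estimate lapses only from each curve's plateau. Other labs report mixed results, so verify that your dip exists and is well sampled.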